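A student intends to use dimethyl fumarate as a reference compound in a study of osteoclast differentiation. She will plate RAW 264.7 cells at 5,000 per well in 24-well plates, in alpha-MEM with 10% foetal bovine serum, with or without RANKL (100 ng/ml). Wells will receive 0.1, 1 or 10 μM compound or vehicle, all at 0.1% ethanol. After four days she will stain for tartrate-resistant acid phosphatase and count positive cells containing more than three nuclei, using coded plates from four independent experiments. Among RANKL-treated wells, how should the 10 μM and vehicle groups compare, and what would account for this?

The compound must first reach the cells in an active form. A 10 μM dose at 0.1% ethanol requires a 10 mM stock, about 1.4 mg/ml, which is achievable. In medium, some dimethyl fumarate will hydrolyse to monomethyl fumarate and some will react with thiols, so exposure will decline well before day four. To abolish the effect, these losses would have to outrun cell entry. That is unlikely, because the diester crosses membranes within minutes, while losses in diluted serum should take roughly hours. Inside the cell, some is conjugated to glutathione and some modifies KEAP1 cysteines, releasing Nrf2. The resulting antioxidant proteins outlast the compound and cover the early period of RANKL signalling.

The count then depends on precursors surviving, expressing tartrate-resistant acid phosphatase and fusing. Toxicity could lower it by leaving too few neighbours to fuse, especially at this modest seeding density. However, 10 μM is below the concentrations usually needed to harm these macrophages, generally several tens of micromolar or more, so cell loss is unlikely to explain a large reduction. A parallel viability measurement would confirm this. Positive cells with three or fewer nuclei are left out of the count, so the endpoint captures reduced differentiation and reduced fusion together, both of which are relevant to a reference inhibitor.

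The 10 μM wells should therefore contain clearly fewer positive cells with more than three nuclei than the RANKL-treated vehicle wells, with more cells remaining small or mononuclear. The main explanation is Nrf2-driven induction of haem oxygenase-1, NQO1 and glutathione synthesis, which dampens the reactive oxygen signalling that RANKL uses to induce c-Fos and NFATc1. Inhibition of NF-κB may contribute, although the counts alone would not establish either mechanism.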